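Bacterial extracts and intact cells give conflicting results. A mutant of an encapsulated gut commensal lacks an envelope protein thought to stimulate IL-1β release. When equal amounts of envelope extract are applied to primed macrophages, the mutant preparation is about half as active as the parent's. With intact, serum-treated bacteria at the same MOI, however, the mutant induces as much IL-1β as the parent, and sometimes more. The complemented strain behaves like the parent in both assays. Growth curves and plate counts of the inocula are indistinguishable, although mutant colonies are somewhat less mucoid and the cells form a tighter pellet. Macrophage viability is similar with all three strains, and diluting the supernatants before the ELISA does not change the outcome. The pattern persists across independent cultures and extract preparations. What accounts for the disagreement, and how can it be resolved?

Most likely the mutant also has less capsule, as its colonies and pellet suggest. Greater opsonisation, uptake or ligand exposure could then offset the missing stimulant at equal MOI, whereas extracts bypass that shielding.

1. Quantify capsule in all three strains, with India ink as a quick first look.
2. Compare C3 deposition, uptake (by inside/outside staining) and IL-1β with active, heat-inactivated and no serum. A deficit only without opsonisation is inconclusive, because opsonisation can itself alter signalling.
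3. Titrate inocula to match intracellular loads. A mutant deficit emerging there supports masking by uptake. Alternatively, block each strain's uptake with cytochalasin D, verifying by staining. Extracellular bacteria can also trigger IL-1β, so if release is unchanged, look to ligand exposure instead.
4. Delete and complement the gene in an acapsular background. Lower IL-1β from the double mutant than from the acapsular parent, at comparable uptake, would separate the protein's contribution from shielding.

If capsule and uptake match, compare extract composition, including LPS if present, since the deletion may alter what gets extracted, and test whether purified protein restores activity.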